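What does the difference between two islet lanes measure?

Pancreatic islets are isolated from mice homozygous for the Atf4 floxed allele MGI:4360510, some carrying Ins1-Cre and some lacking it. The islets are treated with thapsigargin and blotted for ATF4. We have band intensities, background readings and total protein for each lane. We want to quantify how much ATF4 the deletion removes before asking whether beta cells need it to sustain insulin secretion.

Each background-subtracted, loading-normalized band reflects induced wild-type expression, W, times the fraction the floxed allele retains, r. Cre removes a further fraction, d, so the lanes read Wr and Wr(1 − d). Their difference, Wrd, vanishes when r is zero, however efficient deletion is.

Expect that here, since this allele's cassette reportedly disrupts the first splice donor, abolishing expression without Cre. Evidence comes from one colony, so sequence your junctions and measure W in induced wild-type littermate islets. Then r = Cre-negative signal / W. Near zero, beta-cell questions need another validated allele.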